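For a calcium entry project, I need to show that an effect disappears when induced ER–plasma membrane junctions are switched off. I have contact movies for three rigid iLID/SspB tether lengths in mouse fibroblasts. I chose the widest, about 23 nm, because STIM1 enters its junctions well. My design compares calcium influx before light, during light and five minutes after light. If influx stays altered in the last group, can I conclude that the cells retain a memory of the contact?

You cannot yet, because much of the contact will probably still be there. The photoswitch relaxes well before junctions disperse, and your tether is the least reversible of the three. Widening a rigid spacer speeds assembly and enlarges junctions, while slowing their loss and increasing what remains.

Use your movies to define a real off condition. At comparable expression and light, measure contact area from the plasma membrane partner and fit the dark phase to A(t) = P + (A_peak − P)exp(−k_off·t). Leave the plateau P adjustable. The half-time is ln2/k_off, and the persisting share is (P − A₀)/(A_peak − A₀), with A₀ measured before light. Extend the recordings if the tail is still sloping, and make sure calcium imaging does not reactivate iLID.

Test for memory only in cells whose contact area is back at A₀. If none get there, report that recovery was incomplete over the time observed and leave the memory question open.

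A shorter tether resets better, but narrow gaps largely exclude STIM1. Try the intermediate length and check STIM1 directly, since MAPPER labels junctions regardless of these spacings.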